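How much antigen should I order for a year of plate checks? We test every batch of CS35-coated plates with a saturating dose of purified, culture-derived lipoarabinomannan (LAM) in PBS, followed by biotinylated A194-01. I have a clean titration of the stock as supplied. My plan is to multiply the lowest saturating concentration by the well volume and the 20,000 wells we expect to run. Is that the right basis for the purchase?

Deacylate an aliquot and retitrate before ordering, because you may need only an eighth to a tenth as much per well. Your present curve probably reflects succinate and other esters hiding many terminal arabinan epitopes. Try 0.25 N NaOH for two hours at 37 °C, then neutralize and desalt. Base also removes the anchor's fatty acids, which hurts direct coating on plastic but carries no net penalty with CS35 capture. Evidence is limited, so compare against untreated LAM at equal recovered carbohydrate, and budget from the new saturating dose plus processing losses.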